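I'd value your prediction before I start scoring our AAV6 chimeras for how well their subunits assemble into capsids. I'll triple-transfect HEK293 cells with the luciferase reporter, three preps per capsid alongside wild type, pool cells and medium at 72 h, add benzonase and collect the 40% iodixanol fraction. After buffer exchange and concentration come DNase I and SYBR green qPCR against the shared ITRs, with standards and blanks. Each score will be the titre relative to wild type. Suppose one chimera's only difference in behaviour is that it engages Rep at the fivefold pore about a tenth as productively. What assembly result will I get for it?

I'll follow the chimera's subunits through the prep. They are made and assemble into empty shells as efficiently as wild type. Rep then docks at the fivefold pore and threads a genome into the preformed shell. This is where the chimera falters, leaving more shells empty and more vector DNA unpackaged.

Pooling cells and medium recovers shells from both places, but benzonase destroys the unpackaged DNA. The 40% iodixanol fraction enriches for full particles, leaving most empties higher in the gradient. Any empties that carry over are invisible to ITR qPCR. My final number therefore counts protected genomes, which requires both assembly and packaging, and the standards and blanks cannot separate the two.

Could spare Rep capacity over 72 hours hide the defect? It might soften it, but packaging is already incomplete in ordinary preps, where most shells stay empty, so I doubt it would rescue a tenfold loss.

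I predict a score of roughly 0.1 relative to wild type, falsely suggesting poor assembly when assembly is normal. To score assembly, I would measure intact capsids before the gradient, using an ELISA whose conformational epitope the chimeras retain. That should read near 1, with genomes per capsid near a tenth of wild type.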